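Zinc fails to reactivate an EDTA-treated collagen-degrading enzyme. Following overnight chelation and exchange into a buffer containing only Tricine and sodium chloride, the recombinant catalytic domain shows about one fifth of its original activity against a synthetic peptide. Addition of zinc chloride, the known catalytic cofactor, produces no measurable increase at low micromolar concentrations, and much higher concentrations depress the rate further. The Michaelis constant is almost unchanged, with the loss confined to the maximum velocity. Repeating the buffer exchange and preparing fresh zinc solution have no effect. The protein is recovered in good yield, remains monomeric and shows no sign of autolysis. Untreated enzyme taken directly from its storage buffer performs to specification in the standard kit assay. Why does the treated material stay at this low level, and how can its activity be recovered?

The likeliest cause is missing calcium. The catalytic domains of clostridial collagenases and matrix metalloproteinases (MMPs) need structural calcium as well as zinc. EDTA removes both, and Tricine with sodium chloride replaces neither, whereas storage and kit buffers normally contain calcium. A lower Vmax with an unchanged Km fits a fraction of enzyme remaining active, which can happen even after overnight chelation. Zinc alone cannot rescue the rest, and in excess it inhibits.

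Add 5 to 10 mM calcium chloride at your assay pH, then zinc chloride, typically 1 to 10 µM for dilute enzyme (use 10 µM in Tricine, which binds zinc). Incubate for an hour at room temperature and assay with both metals present. Including 0.05% Brij-35 limits adsorption losses.

To confirm this, compare no addition, zinc alone, calcium alone and both, alongside mock-treated enzyme at the same concentration in the same buffers. Expect a few-fold rise with both.

If recovery is incomplete, try overnight at 4 °C. Any remaining deficit probably reflects misfolding during the long period without metals. You can refold an MMP domain from 6 M urea by dialysis into calcium and zinc buffer, but it is usually easier to start again. Stripping with 1 to 2 mM 1,10-phenanthroline, keeping calcium in every buffer, suits MMPs. For a clostridial domain, stay with EDTA, because activity lost to phenanthroline may not return even with both metals. Results on this are mixed, so check both chelators on small portions, comparing recovery against mock-treated enzyme given both metals.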